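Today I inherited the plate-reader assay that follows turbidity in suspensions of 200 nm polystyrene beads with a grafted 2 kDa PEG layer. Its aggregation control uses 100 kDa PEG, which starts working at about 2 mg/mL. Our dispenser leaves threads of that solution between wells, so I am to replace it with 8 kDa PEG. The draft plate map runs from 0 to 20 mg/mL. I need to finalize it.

That map probably ends far below onset. Overlap scaling suggests about 15 mg/mL, but short PEG needs roughly 40–50 times the long-chain mass concentration on such grafted beads, meaning 80–100 mg/mL. Their soft coat may mask the short-ranged depletion attraction. I will prepare 300 mg/mL stock and dispense final concentrations of 0, 40, 60, 80, 100, 125 and 150 mg/mL. Since the factor is only thinly supported, the plate must establish the actual threshold. I expect rapid settling, so I will inspect the well bottoms alongside the turbidity readings.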